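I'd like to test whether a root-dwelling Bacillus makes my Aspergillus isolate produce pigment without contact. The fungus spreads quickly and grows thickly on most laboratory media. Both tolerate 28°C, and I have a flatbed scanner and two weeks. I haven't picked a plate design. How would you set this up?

You have a prolific receiver and a potentially scarce signal. Raising demand on a fixed supply tends to weaken each user's performance. In yeast DNA repair assays, adding a mismatch sensor nearly silences a polymerase's background activity, possibly because they compete for one clamp.

Your hyphae might similarly compete for an inducer, giving a false negative. Dense Aspergillus nidulans barely shows induced colour even on minimal medium, perhaps for that reason, though for your isolate this is only a suspicion.

Keep it sparse by adding no carbon or nitrogen to the bulk agar. Feed each organism from its own 15 mm plug, and try several separations. Check that the fungus alone spreads and stays uncoloured, and compare some fully fed plates. If thinning helps, the sparse edge facing the bacterium should colour more clearly.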